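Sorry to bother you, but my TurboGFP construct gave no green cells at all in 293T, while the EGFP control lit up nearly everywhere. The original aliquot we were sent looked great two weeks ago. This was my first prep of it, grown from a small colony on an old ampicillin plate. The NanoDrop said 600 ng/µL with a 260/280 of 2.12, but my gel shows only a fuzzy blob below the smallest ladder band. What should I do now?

Start again from a fresh transformation, because your prep appears to be mostly RNA with little or no plasmid. The fuzzy blob and the ratio of 2.12 both fit RNA, which the NanoDrop counts as DNA. Your small colony was probably a satellite or another plasmid-free cell growing where the ampicillin had decayed. It's a very common mishap.

Transform 1 to 10 ng of the original aliquot onto a fresh plate, checking the map first, as some TurboGFP vectors need kanamycin. If ampicillin is right, use 100 µg/mL, or carbenicillin, which is more stable. If the tube looks empty, a rinse with 10 µL of water usually recovers enough. Pick three large, isolated colonies after about 16 hours and grow them overnight with fresh antibiotic.

That much RNA also suggests that the RNase A in your resuspension buffer is missing or old. Add it to 100 µg/mL or use fresh complete buffer, and keep it refrigerated.

Before transfecting, look for a 260/280 of about 1.8 to 1.9 and the expected bands in a diagnostic digest. Include a well with the original DNA if you can spare it, and make a glycerol stock of the clone that works. Your EGFP control shows that your cells and transfection technique are fine.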